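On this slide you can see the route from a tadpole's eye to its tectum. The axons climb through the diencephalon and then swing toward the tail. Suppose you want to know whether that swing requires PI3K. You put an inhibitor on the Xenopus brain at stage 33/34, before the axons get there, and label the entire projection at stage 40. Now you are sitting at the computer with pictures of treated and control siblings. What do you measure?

Take two widths, straight across the tract: one at the turn, and one at the broadest place after it. Divide the later width by the earlier one. Do this blind, in every well-labeled brain, and compare groups. Controls give about one, while a substantial stall might halve that.

Why bother? Because angle, length and arrival tell you about the winners. Plenty of axons can be stuck at the corner while the rest finish perfectly. Width is only a rough guide to numbers, though, so check that you can see endings at that corner.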